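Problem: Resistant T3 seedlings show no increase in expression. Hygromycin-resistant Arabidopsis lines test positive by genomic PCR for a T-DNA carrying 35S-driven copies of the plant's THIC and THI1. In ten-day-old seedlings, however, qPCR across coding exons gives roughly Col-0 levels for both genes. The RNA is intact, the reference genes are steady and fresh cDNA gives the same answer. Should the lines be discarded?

Keep them, and record them as possibly active and thiamin-rich, pending measurement. Normal totals can accompany a greater than tenfold rise in free thiamin. The likely, though unproven, explanation is that reduced native expression offsets the transgenes. This includes THI1, although only THIC has a riboswitch.

Repeat the qPCR against a transcribed region found only in each transgene, with Col-0 as the negative control. Using the same plates, quantify thiamin, thiamin monophosphate and thiamin pyrophosphate separately by LC–MS/MS. Silencing becomes likely when transgene transcripts are undetectable and metabolites also match Col-0.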